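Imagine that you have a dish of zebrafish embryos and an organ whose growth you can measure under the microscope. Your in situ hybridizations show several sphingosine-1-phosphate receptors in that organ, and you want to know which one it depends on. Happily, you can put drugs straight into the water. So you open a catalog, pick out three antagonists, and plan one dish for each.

Now, whose receptors does that catalog describe? It describes a mammal's, and in your fish it can mislead you in three ways. You can hit the wrong target: TY52156 is sold for S1PR3, yet at 100 µM it picks out S1pr1. You can hit too many: VPC23019 at 50 µM seems to block S1pr1, S1pr2, S1pr3a and S1pr5a. Or you can see nothing: JTE013 is sold for S1PR2, yet 50 µM won't rescue an embryo overexpressing S1pr2.

Why? It might be receptor divergence or poor uptake, but those ideas are untested, and even the assignments rest on slim evidence.

So ask the embryo. Inject each zebrafish receptor's mRNA into its own batch at the one-cell stage, enough to give a reliable defect. Split every batch between drugs and vehicle from 5.5 to 24 hours after fertilization, including receptors a drug supposedly spares. Count the fraction still affected. Keep the drug and dose that rescue your receptor alone, and back up your final answer with a knockout.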